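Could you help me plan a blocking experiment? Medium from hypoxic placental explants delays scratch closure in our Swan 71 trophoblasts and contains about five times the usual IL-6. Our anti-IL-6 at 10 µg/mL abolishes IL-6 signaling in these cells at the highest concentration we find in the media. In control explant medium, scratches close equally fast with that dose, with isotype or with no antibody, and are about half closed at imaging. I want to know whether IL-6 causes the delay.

Go ahead with the single saturating dose. Full blockade can conceal a rescue when cells depend on the factor's normal level to move, but your control scratches close normally with IL-6 blocked, so a fine titration is unnecessary.

Run hypoxic and control media with 10 µg/mL antibody or isotype, using several independent placentas. Divide the closure gained with antibody in hypoxic medium by the gap between the two isotype groups. A value near one supports IL-6 as the cause, while a value near zero points toward other mediators.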